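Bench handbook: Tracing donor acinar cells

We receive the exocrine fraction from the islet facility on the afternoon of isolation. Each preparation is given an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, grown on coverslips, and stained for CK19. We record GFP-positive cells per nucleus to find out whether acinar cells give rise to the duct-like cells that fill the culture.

A count from clusters put straight into the incubator misses many acinar descendants, because warmth silences the amylase promoter during vector delivery.

1. Add each virus that afternoon at multiplicity 100 in chilled, serum-free medium, while the cells remain acinar.
2. **Hold overnight at 4°C.** Cold preserves identity yet permits transduction, and short exposures are inconsistent.
3. Wash to remove free virus.
4. Grow at 37°C with 5% serum for five days before scoring, since expression needs warmth.

Labelling should approach 30%. Support is thin, so include a same-donor warm overnight control.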